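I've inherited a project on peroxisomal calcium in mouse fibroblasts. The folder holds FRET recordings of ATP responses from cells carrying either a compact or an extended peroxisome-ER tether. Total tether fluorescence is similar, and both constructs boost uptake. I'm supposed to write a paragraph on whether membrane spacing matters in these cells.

A quick "spacing makes no difference" would overlook native contacts, which may be covering for an ineffective tether. I need both constructs and a non-bridging control, each with ACBD5 intact and depleted, to test whether their effects change once that native tether is gone.

Equal fluorescence doesn't isolate spacing either, because linkers can alter delivery to peroxisomes and move the organelles themselves. I'll compare cells with similar tether signal on peroxisomes and similar peroxisome distances from the nucleus. The evidence is limited to HeLa cells, so I'll pilot this. Without measured gaps, I can claim only construct effects.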